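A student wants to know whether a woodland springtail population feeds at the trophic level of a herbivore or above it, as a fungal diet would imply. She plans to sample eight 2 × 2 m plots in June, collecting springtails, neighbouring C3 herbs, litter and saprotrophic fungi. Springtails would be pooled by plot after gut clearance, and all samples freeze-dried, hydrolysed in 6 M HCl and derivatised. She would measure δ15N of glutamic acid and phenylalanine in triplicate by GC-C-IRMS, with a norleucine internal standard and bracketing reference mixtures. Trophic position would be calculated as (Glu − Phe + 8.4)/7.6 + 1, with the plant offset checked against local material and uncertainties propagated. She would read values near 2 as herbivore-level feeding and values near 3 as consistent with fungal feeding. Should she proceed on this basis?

Subtracting phenylalanine from glutamic acid is meant to remove variation in baseline nitrogen, so differences in soil δ15N among plots are not a serious threat. The sign of the 8.4‰ term is correct for vascular C3 plants. Acid hydrolysis converts glutamine to glutamic acid, but the usual calibration includes that conversion. Gut clearance limits contamination by undigested food, and the reference mixtures address analytical drift.

Fungi might not show the same trophic enrichment as animals, and decomposing litter may already contain enriched microbial protein. Both materials are being measured, however, so she can see whether fungi actually sit about one step above plants. Her wording also leaves room for other microbial foods.

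The less secure assumption is that all the springtails' food traces back to vascular plants. Many woodland springtails graze algae on bark, litter and soil. In algae, glutamic acid is typically about 3.4‰ above phenylalanine, rather than 8.4‰ below it, and subtraction does not remove that difference. As a rough calculation, a pure algal grazer would show a spacing of 3.4 plus 7.6, or 11‰, which her equation converts to a trophic position near 3.6. A strict herbivore drawing roughly two thirds of these amino acids from algae and the rest from vascular plants would score about 3. Checking the offset against local herbs would not expose this error, and the fungi could still fall exactly where expected. A value near 2 would remain informative, but a value near 3 would not establish feeding above herbivore level.

She should proceed with two precautions against the risk of mistaking algal grazing for fungal feeding. She should measure local algal films and carry their offset into the calculation as an alternative baseline. She should also examine gut contents in an uncleared subsample for algal cells and hyphae, to judge which baseline applies. The direction of the potential bias is close to certain, although its importance in this population is unknown.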